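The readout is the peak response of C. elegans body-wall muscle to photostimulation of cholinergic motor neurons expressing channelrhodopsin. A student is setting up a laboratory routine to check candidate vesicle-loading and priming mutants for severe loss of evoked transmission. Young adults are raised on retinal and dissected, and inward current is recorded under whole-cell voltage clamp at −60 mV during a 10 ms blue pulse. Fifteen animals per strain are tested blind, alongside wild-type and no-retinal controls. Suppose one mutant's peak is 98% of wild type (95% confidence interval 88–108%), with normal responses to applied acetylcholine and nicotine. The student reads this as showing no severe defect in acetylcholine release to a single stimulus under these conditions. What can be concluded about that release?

A peak at 98% looks reassuring, so let's see whether a severe release defect could hide behind it. The muscle might have compensated by becoming more sensitive, but the responses to acetylcholine and nicotine are normal. Applied agonist also reaches extrasynaptic receptors, so a subtle synaptic change could escape notice, but a severalfold gain with no sign in either response is a stretch.

Could the current be something other than cholinergic transmission? The no-retinal animals cover light artefacts, and the channelrhodopsin is in the neurons. Those neurons also excite GABAergic neurons, and with a high-chloride pipette a GABA current would be inward at −60 mV. But that route itself needs acetylcholine release, so it is a poor way to restore a full-sized peak when release has collapsed.

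Saturation deserves more thought, since a strong pulse could push release or receptors towards a ceiling and compress a modest difference. Still, the peak sums many quanta at separate sites. Losing most primed vesicles should leave many sites silent, and saturated receptors elsewhere can't make up for them. Severely underfilled vesicles should give smaller quanta too. To hide either, wild type would need a very large excess of transmitter at the receptors, so the plausible blind spot is a partial defect.

What about a mutant that fills or primes vesicles slowly, but catches up at rest? It could give a normal first response and then fail during a train. That wouldn't contradict the student, though, whose claim covers only a single stimulus under these conditions. Nor is noise hiding a large loss, since the blinded comparison puts the lower confidence limit at 88%.

So I'd accept the student's reading and run the routine as planned. This mutant shows no severe defect in acetylcholine release to a single light pulse under these conditions.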